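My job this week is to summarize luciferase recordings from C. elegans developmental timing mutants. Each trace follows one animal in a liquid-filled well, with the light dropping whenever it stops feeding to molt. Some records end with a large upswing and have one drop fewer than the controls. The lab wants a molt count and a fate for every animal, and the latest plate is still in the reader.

A quick table saying "stopped molting early, burst, died" could be wrong three times over. An upswing standing in for a drop may be another molt, with the pharyngeal cuticle stuck and the animal still alive.

I must save that plate, since worms raised on agar may never show the problem. I'll number each animal's molts in sequence and distinguish upswings that replace a drop from those following a finished one. Partial drops get flagged too.

Once the events have passed, I'll retrieve the worms by well, along with normally cycling animals of the same genotype, for Nomarski microscopy. Old cuticle hanging from the mouth plug, perhaps dragging out the pharynx, means failed shedding. Tissue spilling from the vulva means bursting, and makes the count a minimum. Advanced embryos inside would weigh against instant death.

The shedding interpretation has anatomical support only in lin-28; lin-46 mutants, so I need this check for ours. My table will give culture conditions, molts attempted and molts completed, leaving unexamined upswings unresolved.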